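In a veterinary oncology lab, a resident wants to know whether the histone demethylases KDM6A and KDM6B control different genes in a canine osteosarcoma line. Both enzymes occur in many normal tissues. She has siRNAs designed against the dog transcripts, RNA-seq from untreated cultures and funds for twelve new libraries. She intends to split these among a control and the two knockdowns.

**1. What has she assumed?**

She has assumed that enzymes common in normal tissue persist in her tumour line. They may not, even where phenotypes have been published. NSD1 in human HepG2 cells is such a case: its message reaches only around 1% of TBP or less, so a knockdown is likely to show nothing beyond off-target activity and noise.

**2. How can she test the assumption before spending anything on libraries?**

She should express each gene as parts per million of the protein-coding total, ideally in a second dataset too, and compare it with TBP. A value under roughly 1 raises doubt. Her own cultures then need RT-qPCR, with raw Ct values and a control omitting reverse transcriptase, and western blots. Dog cells known to express both enzymes will show whether the primers and antibodies work in this species.

**3. What if one enzyme has very little RNA?**

She should keep it if a band of the predicted size disappears with siRNA. If it is undetectable, its four libraries are better used on a second siRNA against the expressed enzyme.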